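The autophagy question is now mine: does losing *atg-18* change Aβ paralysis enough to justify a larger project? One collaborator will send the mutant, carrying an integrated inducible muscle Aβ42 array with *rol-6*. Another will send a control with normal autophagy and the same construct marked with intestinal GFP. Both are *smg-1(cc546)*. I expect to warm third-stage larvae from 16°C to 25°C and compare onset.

I need a different control. Rollers paralyze later than GFP strains with the same construct, admittedly on informal evidence. That could make the mutation look protective, or hide some real worsening.

I should ask for the mutant's Roller parent and score those two together over several assays. I'll also blot them at 24 hours after warming, with 20 μg per lane and 6E10, normalizing whole-lane signal to total protein. If Aβ differs, I can't separate altered susceptibility from altered dose. If it's similar, an expression difference at that hour is unlikely, though induction could still be slower. Crossing the mutation into the GFP strain will give me a second pair for checking the direction.

Why would Rollers be late at all? Nobody has established that. Rolling might affect how muscles are used or how we judge paralysis, or particular arrays might induce slowly because of copy number or insertion site. Using the parent matches both marker and array, so I'll request it today and base the project decision on that comparison.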